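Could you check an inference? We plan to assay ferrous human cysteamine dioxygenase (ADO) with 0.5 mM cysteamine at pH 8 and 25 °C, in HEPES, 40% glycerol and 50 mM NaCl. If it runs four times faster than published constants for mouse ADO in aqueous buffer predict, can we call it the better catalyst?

Much of your solvent is something the reference assay lacks, and at such abundance even feeble interactions count. Nitrogen used merely to pressurise a porous crystal can shift its structural transition, probably by lodging inside.

Your counterpart is glycerol, which activates mouse ADO, apparently by helping cysteamine grip the iron through both sulfur and nitrogen. It raises kcat/KM about fivefold at 40% and sevenfold at 55%. If human ADO responds too, which needs testing, your species difference could be entirely solvent.

Assay both enzymes side by side in 0, 40 and 55% glycerol, counting what their stocks contribute. Don't substitute sucrose, PEG-200 or albumin, which inhibit the mouse enzyme. Compare rates per ferrous enzyme only at matching glycerol concentrations.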